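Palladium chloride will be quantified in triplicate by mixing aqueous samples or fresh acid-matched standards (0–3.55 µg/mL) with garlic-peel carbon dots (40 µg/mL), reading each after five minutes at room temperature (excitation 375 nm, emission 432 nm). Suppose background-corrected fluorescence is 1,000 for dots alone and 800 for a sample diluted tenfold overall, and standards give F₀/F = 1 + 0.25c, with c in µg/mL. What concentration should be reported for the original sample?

Let's follow the palladium from the sample to the number. It starts in solution, is diluted and meets the dots, with no extraction or filtration in which to be left behind. It could hydrolyse or change its chloride coordination, but fresh, acid-matched standards give us a comparable environment, and nothing stated suggests a competing ligand.

Next it binds the dots, and we might wonder whether that reaction is still moving at five minutes. Samples and standards get the same wait at the same temperature, so incomplete binding is built into the calibration. Even if quenching were still growing linearly, a ten-second slip would shift the result by only roughly 3%, and by less near a plateau. A substantial error would need very rapid drift or clearly unequal waits, and we have no reason to assume either.

Finally we convert the signal. We have F₀/F = 1,000/800 = 1.25, so c = 0.25/0.25 = 1.0 µg/mL in the measured mixture, comfortably within the standards. The tenfold dilution is overall, so it already includes adding the dots and we apply it once. We report 10 µg/mL as palladium chloride in the original sample.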